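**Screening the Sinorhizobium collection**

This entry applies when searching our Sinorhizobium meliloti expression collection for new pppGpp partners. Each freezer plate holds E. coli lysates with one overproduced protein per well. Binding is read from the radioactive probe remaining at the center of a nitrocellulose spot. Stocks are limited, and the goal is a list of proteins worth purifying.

1. Test 100 µM unlabeled GTP on controls, because its benefit is not broadly established. It should lower background while sparing a selective binder.
2. Screen the whole collection with and without it. GTP-binding proteins can mask selective partners, which competition restricted to hits would never revisit.
3. Standardize bound fractions within each plate and condition, because GTP can shift both mean and spread.
4. Retain wells over 2.5 standard deviations above the mean in either run, since each can find partners the other misses.
5. Review raw fractions before purifying, because shrinking variation also boosts scores.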